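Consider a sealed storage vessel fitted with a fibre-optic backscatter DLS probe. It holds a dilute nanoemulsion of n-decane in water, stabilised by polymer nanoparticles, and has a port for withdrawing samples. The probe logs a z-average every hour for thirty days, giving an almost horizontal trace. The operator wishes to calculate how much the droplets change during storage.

The customary calculation divides the final z-average by the first, but one average cannot specify a distribution. The probe records all sizes together, and ripening can broaden them without shifting its reading, however frequent. The precise reason is unresolved, and the evidence comes from few systems, so each emulsion needs checking.

We therefore need a measurement that physically separates sizes. Under centrifugal acceleration a, a droplet of diameter d and density difference Δρ feels a net buoyant force πd³Δρa/6. Moving at speed v through water of viscosity η, it meets a drag of 3πηdv. Equating these gives

d = √[18ηv/(Δρa)].

A droplet twice as wide thus creams four times as fast, so a coarse population pulls clear before detection. Ignoring the particle shell in Δρ biases diameters but still permits relative comparisons.

Accordingly, run fresh and weekly samples in an analytical centrifuge, convert speeds to diameters and overlay the volume-weighted cumulative distributions. Growth beyond replicate scatter in the mean, the coarse tail or particularly the standard deviation demonstrates coarsening.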